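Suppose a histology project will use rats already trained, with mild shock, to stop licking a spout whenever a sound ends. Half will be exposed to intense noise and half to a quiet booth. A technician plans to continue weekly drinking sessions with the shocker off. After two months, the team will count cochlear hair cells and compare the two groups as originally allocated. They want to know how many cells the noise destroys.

**What should be settled first?** Establish what assigns rats to groups. Here it is exposure alone, and the outcome is a cell count.

**When would removing the shock matter?** It matters when licking determines who is labeled as having tinnitus. Limited evidence shows that even shams exceed the baseline cutoff in spaced, shock-free sessions, producing false positives. Such labeling needs shams on the same schedule for comparison.

**Must this plan change?** No. Lick scores decide nothing here, so they cannot misclassify anyone. Leave the shocker off and compare hair cell counts between the allocated groups.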